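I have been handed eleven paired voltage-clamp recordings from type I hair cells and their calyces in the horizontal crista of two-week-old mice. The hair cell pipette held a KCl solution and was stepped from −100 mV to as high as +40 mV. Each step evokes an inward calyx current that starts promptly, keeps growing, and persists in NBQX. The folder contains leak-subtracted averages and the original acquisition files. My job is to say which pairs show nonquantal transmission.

What catches my eye is a pipette full of K+ sitting micrometres from the calyx. If its seal failed, every positive-going command would eject K+ onto the calyx. That can give graded fast and slow currents that ignore NBQX, so nothing I have seen yet establishes transmission.

Above all, I need evidence of an intact hair cell during those very sweeps. Leak subtraction hides it, so I will go through the original files block by block.

1. I will divide presynaptic holding voltage by holding current. I want more than roughly 100 MΩ. A reading of −10 nA at −100 mV would mean 10 MΩ, nearly an open tip.
2. In ±10 mV steps around −100 mV, I will look for membrane capacity transients. A square current rising at the filter's speed means the cell is lost.
3. I will plot offset-corrected current against voltage. A cell gives nonlinear activation and tails, while a failed seal gives a line through the origin. Their conductances can be similar, so shape decides.
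4. I will compare the calyx jumps at onset and offset. Symmetry suggests artifact. A real response builds gradually, drops abruptly, and then decays in several phases.
5. I will fit the slow relaxation after a +10 mV step to the calyx itself. Agreement with the evoked time constant within about 10% also suggests artifact.

Failed blocks come out, and blocks lacking a presynaptic trace support no claim. For the rest, I will take the hair cell's end-of-step (ss) and immediate tail values, correct voltages for series resistance, and calculate G = (Iss − Itail)/(Vss − Vtail) and Erev = Vss − Iss/G. Cleft accumulation should make Erev depolarize as outward current grows.

The cutoffs rest on limited recordings and partial failures may be subtle, so I will trust the first three checks most.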